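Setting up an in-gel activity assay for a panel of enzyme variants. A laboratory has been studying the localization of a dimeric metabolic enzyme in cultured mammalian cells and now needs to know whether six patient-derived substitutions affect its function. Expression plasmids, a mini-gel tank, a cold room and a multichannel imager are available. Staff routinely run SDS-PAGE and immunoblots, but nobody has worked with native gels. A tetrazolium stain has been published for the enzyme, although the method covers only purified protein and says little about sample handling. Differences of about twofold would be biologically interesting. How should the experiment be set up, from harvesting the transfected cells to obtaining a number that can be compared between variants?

Use native PAGE and divide each band's activity by the amount of enzyme in it. If the localization constructs carry fluorescent tags, scanning before staining gives both measurements from one gel. Otherwise, use a parallel immunoblot.

- Transfect six-well cultures with the variants, wild type and empty vector, ideally adding a catalytically dead control.
- At 48 hours, lyse on ice in 100 µL of 50 mM Tris pH 7.5, 100 mM NaCl, 0.5% Triton X-100 and protease inhibitors. Clear at 16,000 g for 10 minutes.
- Load 10 to 20 µg in 10% glycerol, without SDS or heating. Run an 8% Tris-glycine gel in SDS-free buffer at 100 V in the cold room for two to three hours. A fusion with a pI near or above 8 needs another buffer system.
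- Scan, then apply the published stain in darkness, imaging every five minutes. Include a no-substrate control to expose background reduction.
- Read activity and tag signal against a wild-type dilution series on each gel, and report their ratio across three independent transfections.

Pilot with wild type to find the linear range. If it is inactive, try fresh lysate with added cofactor, then move the tag. The tag often separates the construct from endogenous enzyme, but native mobility also depends on charge and shape, so change the gel percentage or tag if the empty-vector lane stains at the fusion's position. Mixed dimers may run between the two bands, so quantify the tagged homodimer.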